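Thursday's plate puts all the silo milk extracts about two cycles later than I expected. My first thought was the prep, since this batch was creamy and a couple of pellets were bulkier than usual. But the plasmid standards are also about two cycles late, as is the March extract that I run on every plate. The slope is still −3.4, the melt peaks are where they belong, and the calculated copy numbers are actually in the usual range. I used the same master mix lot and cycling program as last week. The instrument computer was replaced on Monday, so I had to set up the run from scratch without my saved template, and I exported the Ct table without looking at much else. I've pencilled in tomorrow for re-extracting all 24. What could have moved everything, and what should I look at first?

The likeliest cause is a different fluorescence threshold on the new computer, so hold off on re-extracting. The plasmids and March extract never went through this prep, and because everything moved together, your copy numbers are probably valid. A threshold about four times higher would add two cycles without changing the slope or melts.

Open Thursday's raw run file beside last week's and check these in order:

1. Compare the threshold and baseline settings. A fresh setup may have defaulted to automatic where your template used fixed values. Apply the old settings and reanalyze. If the standards and March extract return to their usual Cts, export again and you're done.

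2. Check the passive reference. Switching ROX normalization on or off rescales the signal, so even the same threshold value can give different Cts. This can usually be corrected after the run. Confirm the reporter dye too, and that the calibration files came across to the new computer.

3. If the raw curves really do rise later, read the program recorded in the run file. Look at the activation time, annealing and extension settings, acquisition step and reaction volume, since these are easy to enter differently from scratch.

If the old files are gone, a previous export or report may list the threshold. Failing that, set it within the straight, parallel part of the curves on a log plot, and check that the March extract gives its usual copy number.

Should the settings all match and the shift remain, use tomorrow for a small plate with the standards, March extract, a no-template control and fresh mix and primer aliquots. You could include the two bulky-pellet extracts neat and at 1:10 for reassurance, expecting about 3.3 cycles between them. If the standards are still late, ask the manufacturer about recalibration.

Once it's sorted, save a new template and keep a copy off the instrument computer.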